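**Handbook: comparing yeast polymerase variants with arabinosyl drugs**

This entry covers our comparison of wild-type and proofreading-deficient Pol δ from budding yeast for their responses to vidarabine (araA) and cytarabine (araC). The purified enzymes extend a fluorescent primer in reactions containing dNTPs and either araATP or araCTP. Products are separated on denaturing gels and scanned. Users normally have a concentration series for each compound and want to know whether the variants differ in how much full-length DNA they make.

Arabinosyl nucleosides must become triphosphates before a polymerase can use them. In living yeast on defined medium lacking thiamine, adenine, uracil and leucine, the first phosphorylation is the main obstacle, and adding human adenosine kinase and deoxycytidine kinase overcomes it. Here the compounds are already triphosphates and meet the enzyme directly. No kinases are needed, so analyse the reactions as usual.

1. Match the active polymerase concentrations, because unequal activity changes product yield.
2. Hold template, dNTPs and reaction time constant, because each analogue competes with its natural counterpart, dATP or dCTP.
3. Choose a time before the untreated reaction plateaus, because a finished reaction can hide inhibition.
4. Divide full-length signal by total lane signal to correct for loading.
5. Divide that fraction by the same enzyme's analogue-free value, so that baseline differences are not counted as drug effects.
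6. Plot the result against concentration, with independent repeats to show the scatter.

Read a reproducible shift between curves as a difference in how the enzymes handle the analogue under these conditions.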